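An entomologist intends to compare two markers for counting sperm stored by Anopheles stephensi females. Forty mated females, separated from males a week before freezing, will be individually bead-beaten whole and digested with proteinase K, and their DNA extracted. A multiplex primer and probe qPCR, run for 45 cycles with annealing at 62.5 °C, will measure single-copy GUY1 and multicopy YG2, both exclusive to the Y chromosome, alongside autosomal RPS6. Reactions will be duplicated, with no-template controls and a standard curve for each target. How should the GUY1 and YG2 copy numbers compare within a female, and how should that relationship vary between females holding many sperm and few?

Since females have no Y chromosome, I expect both signals to come from stored sperm, about half of which carry a Y. Each of those contributes one GUY1 copy and several YG2 copies. Incomplete sperm lysis or poor DNA recovery would lower both counts, but the targets share a chromosome and an extract, so that error really should cancel in their ratio.

What differs between samples and standards? The samples contain a whole female's DNA, so RPS6 may outnumber GUY1 by roughly a thousandfold or more and will amplify much earlier. If it depleted shared reagents, the later GUY1 reaction could suffer more than YG2, and clean standards wouldn't reproduce that. However, RPS6 stops when its own primers run out, and in a suitable multiplex mix competition tends to lower the other targets' plateaus more than it shifts their threshold cycles. A twofold distortion needs a full cycle of differential delay. I would expect that mainly near the detection limit, and diluting male DNA into virgin female extract would show where it starts. An error in either standard's assigned concentration also wouldn't cancel, but it would rescale every female's ratio equally.

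I also have to consider sampling, because each well receives only part of the extract. At a hundred GUY1 copies per well, Poisson scatter is about 10%, whereas at four copies it is 50%, with occasional dropouts. Running 45 cycles cannot rescue an absent template. This would blur the lowest counts without overturning the overall relationship.

I therefore expect YG2 to exceed GUY1 in each inseminated female by a roughly constant factor, reflecting the number of amplifiable YG2 copies per Y. The two should rise together, with a log–log slope near one and about the same ratio in females holding many sperm or few. At the lowest loads, the ratio will become noisier and GUY1 will disappear first. Total sperm recovered is approximately twice the GUY1 count, scaled to the whole extract.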